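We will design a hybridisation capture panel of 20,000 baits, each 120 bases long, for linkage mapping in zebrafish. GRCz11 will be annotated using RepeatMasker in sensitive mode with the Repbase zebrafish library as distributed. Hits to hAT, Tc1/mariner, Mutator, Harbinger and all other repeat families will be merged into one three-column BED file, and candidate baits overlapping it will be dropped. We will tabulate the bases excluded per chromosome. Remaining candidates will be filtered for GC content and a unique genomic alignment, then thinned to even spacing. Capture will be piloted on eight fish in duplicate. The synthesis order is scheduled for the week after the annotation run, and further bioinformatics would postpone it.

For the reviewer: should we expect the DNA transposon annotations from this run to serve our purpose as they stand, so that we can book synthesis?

The annotations have one job in this design, which is to mark sequence where baits should not go. Once the hits are merged into a three-column BED file, their family names disappear. A hAT element labelled as Harbinger, or left unclassified, excludes the same bases, and the table of excluded bases per chromosome is equally unaffected. Classification errors that would matter in a study of transposon biology therefore cannot harm this panel.

Missed copies matter more, because a bait within one could pull down fragments from many loci and waste reads. However, the library is specific to zebrafish, and the abundant, similar copies most likely to cross-hybridise are those a sensitive search finds most readily. A candidate in an unannotated repeat must also pass the unique alignment filter, which does not depend on Repbase. Copies that escape both steps should mostly be old and diverged enough to behave as single-copy sequence. Some repeats may be collapsed in the assembly or more numerous in your fish, but further annotation of the same reference would do little to reveal them. The pilot should expose such baits, which can then be left out of the genotyping analysis.

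Excessive masking is also unlikely to hurt. Roughly half the genome will be excluded, but 20,000 baits need only 2.4 megabases, at an average spacing of about 70 kilobases. Linkage mapping seldom depends on any particular site, so a discarded candidate can usually be replaced by a neighbour. Very repetitive regions, notably the long arm of chromosome 4, will probably be sparsely covered, but that reflects a real shortage of unique sequence that better transposon labels would not remedy.

I am confident that the annotations will serve your purpose as they stand. Go ahead and book synthesis.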